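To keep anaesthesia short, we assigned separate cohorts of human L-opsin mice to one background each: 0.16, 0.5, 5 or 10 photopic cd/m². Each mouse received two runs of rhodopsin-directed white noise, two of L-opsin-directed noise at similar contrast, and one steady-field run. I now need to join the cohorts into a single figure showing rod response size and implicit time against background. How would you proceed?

I would first establish which way up each response is. Your two brightest cohorts sit in the range, about 2.5 to 10 cd/m², where driving rhodopsin can produce a cone-shaped response of opposite sign that almost matches the L-opsin response in size. Simply joining trough measurements would connect different components and could suggest that rods recover in brighter light.

Derive all impulse responses from the targeted pigment's excitation, and treat the steady-field runs likewise to see the noise. Since the brighter cohorts have no dim recordings of their own, use the 0.16 cd/m² cohort's average as the rod template. It should dip near 32 ms and peak near 60 ms.

Correlate each mouse's rhodopsin trace with that template and with the negative of its own L-opsin trace, without squaring r. A repeatable rise near 15 ms followed by a dip near 40 ms indicates reversal.

Pick peaks for your figure only from rod-shaped responses, and plot reversed cohorts alongside with their signs intact. Other groups have had mixed results, so check individual animals before labelling a cohort.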